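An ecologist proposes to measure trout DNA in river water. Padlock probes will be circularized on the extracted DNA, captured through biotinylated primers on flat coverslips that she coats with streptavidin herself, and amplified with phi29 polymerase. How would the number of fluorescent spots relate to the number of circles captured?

The flat streptavidin surface is what matters. On one commercial slide of this kind, ordinary buffer can give faint, multi-peaked products, so her coverslips are at risk.

If a fraction d of C captured circles is detected, each averaging k spots, then spots = C × d × k. Faintness lowers d, while splitting raises k. Amplifying with 15% PEG 4000 can bring both near one.

She should include it beside a no-PEG well, and equate spots with circles only after checking C by digital PCR, as input minus unbound circles.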